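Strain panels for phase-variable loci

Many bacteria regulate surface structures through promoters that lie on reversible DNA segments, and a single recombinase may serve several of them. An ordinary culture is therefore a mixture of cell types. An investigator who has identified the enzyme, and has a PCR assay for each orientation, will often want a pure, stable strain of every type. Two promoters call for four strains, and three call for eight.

Removing the enzyme stops inversion but creates no variety. Mutants tend to carry the arrangement that dominated their source culture, especially when they descend from one integrant. Even among independent clones, finding a type present at 0.5% with 95% confidence takes about 600 tests.

The efficient route derives the whole panel from one markerless mutant. Express the recombinase in it from a replicating plasmid, which restarts inversion and can abolish the wild-type skew. Compare this culture with its parent and the wild type by orientation PCR, extending growth or adjusting expression until each promoter is well represented in both directions. Next, propagate several cultures without selection and identify antibiotic-sensitive colonies. Each is fixed in the state it held when the enzyme disappeared. Genotype them, restreak independent representatives, and confirm both absence of the gene and stability on passage.

Support comes from one enzyme in one species, so estimate frequencies from the first colonies rather than assuming equality. Separate deletions may suffice where native orientations are balanced. Neither route works if a second recombinase acts on the same sites.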